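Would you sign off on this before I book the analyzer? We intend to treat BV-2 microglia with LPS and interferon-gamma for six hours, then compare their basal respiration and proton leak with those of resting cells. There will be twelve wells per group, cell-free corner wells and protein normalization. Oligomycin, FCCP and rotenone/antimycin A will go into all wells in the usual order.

One thing is untested: you're treating a floor measured after several drugs as the floor that existed before them. If a drug lifts it along the way, everything measured earlier appears to stand lower above it than it really did.

Your floor is non-mitochondrial oxygen consumption. In macrophages heavily infected with mycobacteria, FCCP followed by rotenone/antimycin A can raise it beyond the initial total rate, giving negative basal respiration and leak. An oxidative burst is probably responsible. Activated microglia can mount a burst too, so I suspect, without knowing, that your plan could exaggerate any loss of respiration on activation.

Make the first run a pilot that includes FCCP-free wells, since those would provide the valid background. In each group, keep six wells as planned and give the other six vehicle at the second injection. The traces should overlap until then. If they also finish together, your routine plan is fine. If FCCP leaves a higher final rate, calculate basal respiration and leak by subtracting the mean post-inhibitor minimum of that group's vehicle wells from the last baseline and the oligomycin minimum, respectively.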